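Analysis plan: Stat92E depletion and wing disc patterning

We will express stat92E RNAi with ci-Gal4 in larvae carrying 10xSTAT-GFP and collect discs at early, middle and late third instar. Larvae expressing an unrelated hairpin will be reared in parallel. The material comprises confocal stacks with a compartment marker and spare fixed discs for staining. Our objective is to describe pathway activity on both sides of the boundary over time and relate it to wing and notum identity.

Reporter signal arises from the ligand reaching a cell and that cell's ability to respond. Stat92E depletion alters both, because the pathway restricts expression of secreted Unpaired. Anterior cells become unresponsive and overproduce ligand, while posterior cells receive more and remain responsive.

The primary outcomes will therefore be two ratios per stage, using background-subtracted, identically acquired images: knockdown anterior over control anterior, and knockdown posterior over control posterior. We predict the first below one and the second above one. Within-disc normalization will not be used, since it would conceal the posterior gain and overstate depletion. The gain has no established magnitude or reach, so we will also plot it against distance from the boundary.

Spare discs will be probed for stronger, unresolved anterior upd expression. We will score the posterior blind for reduced mirror and ectopic Nubbin, as the gain can change fate.

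A further cross will express dominant-negative Dome anteriorly. It traps ligand and should leave the posterior near normal. Conclusions about purely local inhibition will rest on this cross, allowing for its possibly milder block.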